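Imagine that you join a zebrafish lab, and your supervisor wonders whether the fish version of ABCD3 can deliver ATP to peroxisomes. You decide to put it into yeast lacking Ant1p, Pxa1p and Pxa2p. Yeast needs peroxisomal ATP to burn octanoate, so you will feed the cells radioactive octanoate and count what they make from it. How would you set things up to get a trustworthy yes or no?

Most of you would start an oleate culture, because that is how we usually study yeast peroxisomes. But consider the human proteins in this same mutant. Grow the cells on oleate, and ABCD2 and ABCD3 look dead. Grow them on ethanol, and both raise octanoate oxidation. The likely reason, though it isn't settled, is that oleoyl-CoA competes with ATP at the transporter. We don't know which medium suits the fish protein, so you give it both.

Take three strains, carrying the fish gene, empty vector or human ABCD1. Grow each overnight at 28°C on standard oleate and, side by side, on ethanol. For the second medium, combine 2% ethanol, 6.7 grams per litre of yeast nitrogen base, 1 gram per litre of yeast extract, 25 millimolar potassium phosphate at pH 6, and whatever supplements are needed. No oleate or Tween 80 goes in.

Next morning, wash the cells and suspend them at an OD600 of 1 in sodium chloride at 9 grams per litre. Make a tenfold dilution into saline holding 50 millimolar MES at pH 6 and 10 micromolar [1-¹⁴C]octanoate. Seal the vials and give them an hour at 28°C. Add perchloric acid, let sodium hydroxide absorb the carbon dioxide overnight, and add those counts to the acid-soluble product counts.

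Now compare each strain with the empty vector from its own medium. And don't let ABCD1 choose the medium for you! It works on both, so it only shows that you ran the assay properly.

If the fish protein gives nothing on either medium, go and verify that it is expressed and reaches peroxisomes. If it gives a gain, keep that medium and measure peroxisomal ATP next, because oxidation needs CoA as well. Start by trying a peroxisome-targeted ATeam sensor, with nonbinding and cytosolic controls, and argue for ATP uptake if the level exceeds that in empty-vector cells.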